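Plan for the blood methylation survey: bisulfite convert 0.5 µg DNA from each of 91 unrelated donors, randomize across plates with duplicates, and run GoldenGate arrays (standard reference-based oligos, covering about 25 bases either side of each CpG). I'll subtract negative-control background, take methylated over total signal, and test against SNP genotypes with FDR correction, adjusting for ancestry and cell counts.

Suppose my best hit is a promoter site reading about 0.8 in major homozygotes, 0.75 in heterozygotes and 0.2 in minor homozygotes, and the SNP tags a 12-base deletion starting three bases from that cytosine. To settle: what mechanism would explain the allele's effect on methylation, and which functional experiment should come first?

Before assigning a mechanism, consider where the deletion sits. It removes 12 bases from within the oligo footprint, almost next to the queried cytosine, so reference-based oligos will probably anneal, extend and ligate poorly on that allele, whatever its methylation.

The readings fit this. A real cis effect should put heterozygotes near the midpoint, about 0.5. If the deleted allele gives almost no signal, heterozygotes report only their intact copy and stay near 0.8, as seen. Minor homozygotes then give a ratio of residual background signals, so 0.2 says little about methylation. Duplicates, randomization and covariates cannot remove an error that follows genotype.

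Check raw total intensity by genotype, expecting a collapse in minor homozygotes. Then bisulfite sequence several donors of each genotype, with primers outside the deletion and clear of other variants, reading the two alleles separately in heterozygotes.

The likeliest explanation is probe failure, with no established effect on methylation. Bisulfite sequencing comes first, and functional work is warranted only if the difference survives it.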